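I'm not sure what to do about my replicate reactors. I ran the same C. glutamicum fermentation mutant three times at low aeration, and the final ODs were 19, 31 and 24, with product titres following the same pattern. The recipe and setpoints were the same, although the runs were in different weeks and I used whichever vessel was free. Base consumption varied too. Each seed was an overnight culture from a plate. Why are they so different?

My best bet is that the vessels transfer oxygen differently. Once DO reaches zero, growth follows oxygen supply, and the same rpm and airflow don't guarantee the same supply. Titre tracking OD suggests you mainly made different amounts of similarly productive cells.

Overlay the DO and cumulative base logs first. Runs that match until oxygen runs out and then diverge point to transfer, while similar curves shifted in time point to the seed.

- Oxygen transfer depends on impeller height, baffles, sparger, fill volume and antifoam. Match these, check the actual airflow (rotameters are poor at the bottom of their range), and look for leaks or wet filters.
- Overnight seeds from plates vary in age and lag. Use single-use frozen aliquots, a rich preculture and then a second stage in your production medium. Harvest in exponential phase and inoculate to a fixed OD, such as 1.
- pH control could amplify either difference. Base use probably just reflects growth and acid production, but if your base is ammonia, it also changes the nitrogen supply. Check pH offline, use one batch of base and measure residual ammonium.
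- Medium can vary between weeks, especially iron and protocatechuate. Use shared stocks, add them after autoclaving and replace any that have precipitated or discoloured.

Before the next culture, measure kLa in each vessel by nitrogen gassing out, using medium at your working volume, temperature and settings. Adjust the stirring until they agree within about 10%. Then run all three together from one seed and one medium batch, sampling for OD, glucose, organic acids and product.

If they agree, keep that procedure and confirm it with an independent seed. If they still differ, repeat with the probes swapped to see whether the ranking stays with the vessel. Should the vessels prove impossible to match, run the mutant and its control in each one, rotating between weeks, and compare within vessels.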